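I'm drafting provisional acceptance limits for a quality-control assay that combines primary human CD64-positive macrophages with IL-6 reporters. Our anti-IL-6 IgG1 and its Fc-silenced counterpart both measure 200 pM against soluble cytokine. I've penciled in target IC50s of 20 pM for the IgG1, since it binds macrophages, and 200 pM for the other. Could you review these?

Those targets could fail good batches of both antibodies, because each may be tenfold too low. Cytokine released continuously beside reporters appears harder to neutralize than premixed cytokine, and CD64 anchoring merely cancels that disadvantage.

Pencil in 200 pM for the IgG1 and about 2 nM, within 1-4 nM, for the silenced version. These estimates extrapolate from sparse IL-23 evidence. Before fixing limits, titrate trusted batches through twelve threefold points from 400 nM, both in co-culture and premixed with conditioned medium, and base each limit on its measured co-culture value.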